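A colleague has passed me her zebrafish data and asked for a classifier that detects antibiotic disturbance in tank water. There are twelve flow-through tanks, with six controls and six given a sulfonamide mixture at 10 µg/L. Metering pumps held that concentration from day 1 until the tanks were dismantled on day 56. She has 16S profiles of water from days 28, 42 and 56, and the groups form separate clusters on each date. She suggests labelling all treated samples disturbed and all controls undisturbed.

Is there any reason that treatment group would be a poor label? It becomes one when water is collected after dosing ends, because the shift can fade within a week of washout even though the fish's skin stays altered. It can also mislead during the first couple of weeks at a low dose, before the water has clearly changed. In those cases I'd have to decide each date's label from its divergence from same-day controls.

Here the pumps ran until the last day, so there are no washout samples. The earliest filter comes four weeks into exposure, and the groups already separate on every date. Her labels are right, and I'll use them as they stand, with eighteen disturbed samples and eighteen undisturbed.

I'll bring the profiles to equal read depth, fit the classifier, and cross-validate by tank, keeping all three dates from a tank in the same fold. Any feature selection happens inside the training folds. Then I'll report sensitivity and false alarms on the held-out tanks, describing the result as detection of disturbance during sustained exposure.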